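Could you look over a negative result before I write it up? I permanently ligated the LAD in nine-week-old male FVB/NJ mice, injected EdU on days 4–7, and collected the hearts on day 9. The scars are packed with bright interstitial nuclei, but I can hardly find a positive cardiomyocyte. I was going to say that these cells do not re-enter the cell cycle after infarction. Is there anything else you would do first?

I would repeat the experiment with later injections. Your bright interstitial nuclei show that EdU arrived, but it was gone well before the cardiomyocyte peak, which falls around days 12–15 in these mice. Your schedule probably underestimates that peak tenfold or more.

Give a new cohort and shams 200 µg intraperitoneally each day on days 12–15, then collect on day 17. Starting at the suture, take five sections at 500 µm intervals. Mark cardiomyocyte nuclei with intronic Tnnt2 RNAscope, develop the EdU, and calculate the percentage of marked nuclei carrying EdU for each mouse.

Keep the border separate from surviving muscle inside the infarct. Even with good timing, you should expect just one positive in 200 and one in 50, respectively. For about 20% counting error, score around 5,500 and 1,300 nuclei. Shams should show almost none.

Support for the exact days is limited, so if you still see nothing, stagger four-day windows across three weeks before concluding. Describe any positives as DNA synthesis, since they may never divide.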